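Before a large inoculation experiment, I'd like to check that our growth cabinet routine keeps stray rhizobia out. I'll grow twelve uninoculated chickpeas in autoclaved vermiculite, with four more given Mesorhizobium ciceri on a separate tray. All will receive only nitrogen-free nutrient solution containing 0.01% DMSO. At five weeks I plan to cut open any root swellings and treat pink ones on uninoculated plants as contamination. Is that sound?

Yes, it is. Pink interiors mislead when chickpea is watered with the cytokinin benzylaminopurine, which induces uninfected pseudonodules that look pink at maturity. Your plants will get only nutrients and dilute DMSO. With no cytokinin applied, colour remains a useful guide, and you can run the check in the ordinary way.

1. Surface-sterilise the seed and sow it as you will for the large experiment. Use the same shelves, watering equipment and handling, since those are what you are testing.

2. Inoculate the four positive controls last. Keep their drainage away from the other pots, and change gloves after touching them.

3. Keep the feed free of nitrogen throughout, because added nitrogen can suppress nodulation and conceal stray rhizobia.

4. At five weeks, harvest the uninoculated plants first. Wash the vermiculite off gently and search each whole root system, including the laterals.

5. Count the swellings on each plant, halve them with a clean blade, and record the interior colour straight away. Note each pot's position, as a cluster of affected pots can point to splashing or shared drainage.

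6. Examine the inoculated plants. They should carry pink nodules. If they don't, bare roots elsewhere tell you little, so correct the inoculum or growing conditions and start again.

7. Record white or green nodules too. They may be young, ineffective or ageing, and a definite nodule on an uninoculated plant deserves attention whatever its shade.

If the positive controls nodulate and the other twelve plants have no nodules, go ahead with the large experiment. If any uninoculated plant bears pink nodules, conclude that rhizobia got in, clean up the seed handling, water supply and trays, and repeat the check.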